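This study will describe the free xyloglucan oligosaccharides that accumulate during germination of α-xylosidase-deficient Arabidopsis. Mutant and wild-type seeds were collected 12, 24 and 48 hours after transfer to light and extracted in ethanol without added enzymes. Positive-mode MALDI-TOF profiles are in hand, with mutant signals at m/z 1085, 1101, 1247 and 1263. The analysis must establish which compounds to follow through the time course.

We will assign compounds by high-resolution negative-mode LC-MS/MS before combining any signals. These sugars can be substantially oxidized in germinating mutant seeds, and routine MALDI confuses oxidized sodium adducts with unmodified potassium adducts. Deprotonation removes the metal difference, whereas oxygen's 15.995 Da shift remains.

We will therefore extract chromatograms for 1061.341 and 1077.336, and for 1223.394 and 1239.389. Each heavier ion will be fragmented, with a cross-ring loss of 136 Da replacing the usual 120 taken to indicate reducing-end oxidation. Each form will receive its own curve, and assignments lacking fragments will remain tentative.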